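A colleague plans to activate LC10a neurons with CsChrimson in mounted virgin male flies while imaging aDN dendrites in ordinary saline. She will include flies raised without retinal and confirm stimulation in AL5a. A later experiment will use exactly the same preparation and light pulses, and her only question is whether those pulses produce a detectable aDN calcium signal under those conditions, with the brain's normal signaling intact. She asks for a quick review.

Inhibition hides the male aDN response to LC10a, which matters when someone takes a flat trace to mean that the connection cannot function. Answering that question calls for picrotoxin and CGP54626. Hers, however, concerns what is detectable in the untreated preparation, and saline measures exactly that. Blockers would alter the very condition she wants to describe. Her controls already cover light artifacts and failed stimulation. She should proceed as written and, if the trace is flat, report no detectable response under these conditions.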